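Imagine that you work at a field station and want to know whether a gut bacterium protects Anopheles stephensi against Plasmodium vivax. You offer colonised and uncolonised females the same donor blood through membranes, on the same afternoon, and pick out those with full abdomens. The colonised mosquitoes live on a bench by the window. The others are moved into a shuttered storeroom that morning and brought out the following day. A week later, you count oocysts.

Before crediting the bacterium, think about those shutters. In Anopheles coluzzii with falciparum malaria, darkness from shortly before feeding until morning means more infected females and more oocysts, despite equal timing and comparable meals. Full abdomens therefore guarantee too little, and your window group might merely look protected. For your species this is an untested expectation, which you can check by splitting one cohort between dark and lit cups. Meanwhile, treat both groups alike, with three dark hours beforehand, foil during the meal, and about 18 dark hours afterwards.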